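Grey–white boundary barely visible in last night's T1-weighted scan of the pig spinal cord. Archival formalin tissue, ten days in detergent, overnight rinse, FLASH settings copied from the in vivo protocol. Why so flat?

The detergent has probably removed much of your contrast. White matter has a shorter T1 than grey largely because of myelin lipids, and ten days of extraction can bring the two close together, particularly with SDS. The other steps may have added to that, so I would consider these in order:

1. Lipid loss is the likeliest cause, and it is irreversible. If the cut face has lost its distinct white matter or looks translucent, be suspicious. In future, scan before the detergent and register the later images to that scan.

2. The in vivo settings probably don't suit this tissue. Long fixation and room temperature both shorten T1, and fixation narrows the difference between grey and white. Grey matter's higher proton density can then cancel the remaining T1 contrast, giving a flat image even in untreated cord. Choose TR and flip angle from measured T1 values.

3. An overnight rinse is short, and leftover detergent may alter relaxation. Wash for about a week in PBS with 0.02% azide, changing it daily. Start warm if you used SDS, which precipitates in the cold.

The quickest test is to scan an untreated, PBS-washed piece of the same cord beside this one. Repeat last night's FLASH, then run an inversion recovery series with six or so inversion times from 50 to 3,000 ms and a TR of at least 6 s. If only the untreated piece shows distinct grey and white T1 values, the detergent is responsible. If the T1 maps show a boundary that FLASH misses, change the settings. If both maps are flat, blame the long fixation.

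If you only need the anatomy, try proton density weighting, which often works better in fixed cord. Start with a TR of 100 ms, a flip angle of 10° and the shortest TE, adding later echoes for T2* contrast. Should that also be flat, diffusion imaging is worth trying, since some white matter anisotropy can survive delipidation.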